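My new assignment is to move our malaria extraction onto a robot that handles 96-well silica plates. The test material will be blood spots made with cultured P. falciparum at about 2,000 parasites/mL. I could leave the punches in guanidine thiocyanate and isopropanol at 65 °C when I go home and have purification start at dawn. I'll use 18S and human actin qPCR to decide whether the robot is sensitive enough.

A quick verdict could blame the robot for parasites missed because of my schedule. Overnight lysis in this hot buffer abolishes the 18S signal from weak laboratory-made spots while improving actin, so the extraction looks sound. I should expect that in plates too. The mechanism is unsettled, but brief lysis avoids the loss.

I'll program one hour at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol, followed directly by purification. Each plate gets a blank and an independently verified low-density positive spot, and I'll accept negatives only when both behave.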